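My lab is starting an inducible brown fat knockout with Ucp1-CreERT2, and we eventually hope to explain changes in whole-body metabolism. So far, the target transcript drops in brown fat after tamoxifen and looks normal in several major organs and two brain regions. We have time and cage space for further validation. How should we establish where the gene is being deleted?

Cross your exact driver to a sensitive reporter such as Rosa26-tdTomato, and see where it acts before choosing any more PCR samples. Ucp1-CreERT2 can label a small fraction of choroid plexus cells even when hypothalamus, striatum and peripheral organs retain normal target mRNA. Few people would dissect that structure, however long their tissue list grew.

Keep age, tamoxifen regimen and housing temperature the same as in your experiment, with Cre-negative and uninduced controls. Screen organs broadly by fluorescence stereomicroscopy, then cut sections, including ventricles with the plexus in place.

Collect each positive site by itself and test for your recombined allele. This check matters because the plexus finding rests on limited, qualitative reporter evidence, and your gene may recombine less readily. If you use cold exposure, recheck the transcript in white fat afterward. Wherever additional deletion could explain the phenotype, confirm with a second driver or local deletion.

In any interim report, confine specificity to the tissues assayed and state that the choroid plexus is a known reporter site you have yet to examine.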